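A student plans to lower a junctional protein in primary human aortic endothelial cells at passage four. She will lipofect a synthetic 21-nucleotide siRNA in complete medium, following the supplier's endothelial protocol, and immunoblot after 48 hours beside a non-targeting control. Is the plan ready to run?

Foreign material enters living cells shortly before they are measured, and cells can react to a delivery as well as to its intended message. In cotton seedlings, for example, the bacteria used to carry in reporter genes also switch on wound-responsive transcription.

Primary endothelial cells have such a problem with plasmids. Expression is often faint, probably because DNA in the cytosol activates a defence that suppresses the introduced gene. Plasmid work therefore benefits from a low DNA dose and a day with MRT67307, an inhibitor of the defence kinases TBK1 and IKKε.

That explanation requires incoming DNA and a transgene to suppress. This student is delivering a short RNA and measuring the loss of a native protein, so she has neither. The plan is ready. She should follow the supplier's protocol, add no kinase inhibitor, and judge knockdown against her non-targeting control.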